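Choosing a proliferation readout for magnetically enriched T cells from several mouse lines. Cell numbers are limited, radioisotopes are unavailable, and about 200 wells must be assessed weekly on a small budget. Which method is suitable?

I'd use CFSE dilution, provided you have affordable access to a cytometer, ideally with a plate loader. The dye costs very little per well, and gating on T cells limits distortion from purity differences between lines.

1. Label cells with 1 to 2.5 µM CFSE in PBS with 0.1% BSA for 8 to 10 minutes at 37°C, then quench and wash in complete medium. Titrate once, because excess dye is toxic.
2. Check CD3 purity and seed 30,000 to 50,000 T cells per well in 96-well plates coated with 1 to 5 µg/mL anti-CD3. Add 1 to 2 µg/mL anti-CD28 and 50 µM 2-mercaptoethanol.
3. Include unstimulated wells, a wild-type reference and a suboptimal anti-CD3 dose, since strong stimulation can hide modest defects.
4. At about 72 hours, stain in the plate for viability, CD4 and CD8, and report percent divided and division index. Allow three to four instrument hours weekly.

Immature NK cells can escape negative selection and divide in these cultures, so if purity differs between lines, add NK1.1 (NKp46 and CD122 in BALB/c) to the purity and harvest stains.

If cytometer fees are prohibitive, screen with resazurin on a plate reader, adding it for the last four hours. It is cheap and fast but reflects metabolism, survival and contaminating cells too, so confirm hits by flow. CellTrace Violet costs more than CFSE but is gentler and is the better choice for GFP or YFP lines. EdU is useful when you specifically need S-phase entry.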